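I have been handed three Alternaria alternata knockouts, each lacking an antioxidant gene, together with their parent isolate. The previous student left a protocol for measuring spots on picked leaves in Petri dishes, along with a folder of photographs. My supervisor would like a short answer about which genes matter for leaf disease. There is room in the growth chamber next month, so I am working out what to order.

My worry is that one picked-leaf assay could make a useful gene look unnecessary. With Botrytis, detached tomato can hide detoxification defects that appear on attached leaves of other plants. That evidence is slim, and I cannot assume it transfers to Alternaria, so I need a pilot.

I will order several species that our parent isolate infects and challenge them with all four strains on the same days. One species will be tested both attached and picked, which lets me separate detachment from species. I will keep spores ungerminated and confirm that independent knockouts agree and grow normally without stress.

After scaling lesions to the parent within each host and run, I will fit strain, host and strain × host, with terms for plant and run. If the interaction is supported, my short answer becomes a table by host, including lesion frequency.

If our isolate infects Arabidopsis, I will add an RBOHD activation-impaired line. Bigger lesions there would prove little, since the parent might gain too. I need (mutant/parent on impaired plants) / (mutant/parent on normal plants) to exceed one, allowing for its uncertainty.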